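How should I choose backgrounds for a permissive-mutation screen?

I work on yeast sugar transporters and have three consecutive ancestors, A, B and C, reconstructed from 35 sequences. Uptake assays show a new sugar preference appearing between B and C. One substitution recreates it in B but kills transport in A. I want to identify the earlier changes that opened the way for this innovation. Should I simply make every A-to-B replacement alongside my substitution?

The branch assigned to a substitution is an inference that depends on which descendants were sequenced. Sparse sampling can compress several recent gains into one old change. Your screen assumes this residue arrived between B and C. If it came later, you could find real interactions that had nothing to do with the original innovation. Its effect in B cannot settle that, even if all three ancestral phenotypes are right.

Before ordering constructs, mine genomes and transcriptomes for homologs, concentrating on early branches within each group descended from C, plus close outgroups. Redo the tree, the ancestors and both lists of differences. Inspect the site's posteriors at B and C, and see whether carriers form separate nested clades. How often such misdating happens is poorly known, so subsample your expanded alignment to judge stability.

If the gain stays on that branch and works in the new B, run your screen with the updated ancestors. If it moves, test the revised B-to-C changes, including combinations, and build the screen around those that explain the shift. If you only want to know which backgrounds tolerate the mutation, your current plan is fine.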